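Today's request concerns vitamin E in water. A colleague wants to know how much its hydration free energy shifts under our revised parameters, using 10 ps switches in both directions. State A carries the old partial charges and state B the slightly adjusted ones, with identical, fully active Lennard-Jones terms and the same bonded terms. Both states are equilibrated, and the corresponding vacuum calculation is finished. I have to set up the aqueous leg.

A bulky solute and short switches make me think about cavity formation. When such a molecule grows from nothing, linear soft-core coupling lets water remain inside until it is expelled irreversibly. That is when enveloping distribution sampling earns its setup time, because a negative s and an offset moving between the end-state mean energy differences open the cavity earlier.

Here, though, the Lennard-Jones terms are fully on throughout. The cavity already exists in every starting snapshot, and water only needs to adjust to slightly different charges. I would expect little gain from that feedback.

I'll use ordinary linear coupling, U = (1−λ)U_A + λU_B. I'll launch switches from decorrelated snapshots of each state, record the work, and apply the Bennett acceptance ratio. Subtracting the vacuum A-to-B free energy from the aqueous one gives the shift my colleague wants.

As always, I'll inspect the overlap of the forward and negated backward work distributions and lengthen the switches if it is poor. Otherwise I'll report the shift with a bootstrap uncertainty.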